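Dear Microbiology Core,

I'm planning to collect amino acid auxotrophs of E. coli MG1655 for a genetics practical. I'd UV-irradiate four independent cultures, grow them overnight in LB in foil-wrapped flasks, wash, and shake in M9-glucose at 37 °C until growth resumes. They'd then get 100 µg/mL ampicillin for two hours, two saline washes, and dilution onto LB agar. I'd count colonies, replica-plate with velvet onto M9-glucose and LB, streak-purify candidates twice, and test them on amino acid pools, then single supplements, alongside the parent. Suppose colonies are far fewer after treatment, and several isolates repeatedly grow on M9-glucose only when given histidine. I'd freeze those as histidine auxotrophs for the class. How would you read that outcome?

A new histidine mutant has several steps to survive here, so I'll consider whether any would lose it or produce an impostor. Foil limits photoreactivation after UV, and overnight growth in LB lets mutations become fixed while the original biosynthetic enzymes are diluted out. Carried-over nutrients could keep an auxotroph growing and expose it to ampicillin, but washing and waiting for growth to resume in M9 should exhaust those supplies while the prototrophs become vulnerable.

Lysing cells release amino acids, which could feed some auxotrophs and get them killed. Two hours of treatment limits this, and it would reduce your yield without creating false histidine mutants. Two washes and dilution should deal with residual ampicillin, and LB supplies what the survivors need. Far fewer colonies is therefore what I would expect, although the drop alone shows killing and does not prove enrichment.

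Some survivors will be prototrophs that happened to be dormant, but these will grow on the M9 replica. Poor velvet transfer or mixed colonies could mislead initially, which two purifications and repeated supplement tests address. MG1655 needs no amino acid supplements, and its mild pyrimidine limitation would not mimic a histidine requirement. Growth of the parent also shows that the minimal medium works.

The overnight outgrowth does mean that isolates from one flask may be siblings, and UV may leave additional mutations. Those points would matter if you were counting independent events or assigning genes, but neither undermines the phenotype you want for the class.

I would read these isolates as histidine auxotrophs, most likely with defects in the his operon, and freeze them as planned. Repeated rescue of purified isolates by histidine alone is direct evidence, and I am confident that the risk of mislabelling them is low.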